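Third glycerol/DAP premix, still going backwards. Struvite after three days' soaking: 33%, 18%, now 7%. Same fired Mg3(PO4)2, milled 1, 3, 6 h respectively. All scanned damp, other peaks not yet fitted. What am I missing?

Longer milling is probably giving you dittmarite, which needs one crystal water to struvite's six. A glycerol paste has to draw its water in, and fine powder seems to restrict that through narrower pores and a quickly hardened skin, even in small specimens.

Fit the other peaks before making a fourth batch, including dittmarite, farringtonite, newberyite and cattiite:

- If dittmarite rises with milling time, mill less, and refire the overmilled powder to recover it. Do the same for cattiite, which would mean direct hydration of the powder.
- If farringtonite dominates, suspect DAP loss or poor water entry, though plenty normally remains. Compare rim and core, and use thinner specimens if the core is still soft.
- If newberyite dominates, the mix is too acidic or short of ammonium, so add DAP or a few percent MgO.
- If unsoaked paste already contains dittmarite, it is reacting during storage, so dry the ingredients more thoroughly.

Keep scanning damp, because hydrates can lose water in air, and add a corundum standard so the percentages account for amorphous material.

For the next batch, return to 1 h milling, aiming for a median near 13 µm, with the DAP ground separately. If it injects poorly, replace about a quarter of the Mg3(PO4)2 with 3 to 4 µm powder, at some cost in struvite. Rescan at seven days, since longer soaking can convert some dittmarite.

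If dittmarite doesn't explain the loss, soak the 6 h paste in water and in roughly 2 M DAP side by side. If struvite recovers in DAP, ammonium supply is the limit, so add more DAP and allow a day's setting on a damp sponge before immersion.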